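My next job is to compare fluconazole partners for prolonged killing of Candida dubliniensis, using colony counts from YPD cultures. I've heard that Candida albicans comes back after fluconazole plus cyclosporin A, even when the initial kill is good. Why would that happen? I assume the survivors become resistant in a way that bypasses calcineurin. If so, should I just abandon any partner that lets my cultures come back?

I'm treating a possible explanation as settled. The regrowth itself is established in C. albicans: cyclosporin and brefeldin A give similar kills with fluconazole at 24 h, and only brefeldin still holds at 72 h. The reason is unresolved. Calcineurin-independent resistance would fit, but so would too little inhibitor, or inhibitor that loses activity.

Late counts reveal regrowth whichever is true, and they're cheap to add for my species. I'll plate washed samples from replicate cultures on drug-free agar at 0, 24, 48 and 72 h. The last count will set the ranking at my doses, with early killing noted separately.

Wherever colonies appear at 72 h, I'll subtract the lowest log₁₀ count from the final one. A rise beyond replicate scatter earns a retest, with survivors and parent side by side in fresh drugs at the original doses and density.

If the survivors die again, that points to drug loss or temporary adaptation, and I'll try redosing before dropping the partner. If they grow while the parent is killed, resistance or lasting adaptation is likelier, and I'll move to another compound.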